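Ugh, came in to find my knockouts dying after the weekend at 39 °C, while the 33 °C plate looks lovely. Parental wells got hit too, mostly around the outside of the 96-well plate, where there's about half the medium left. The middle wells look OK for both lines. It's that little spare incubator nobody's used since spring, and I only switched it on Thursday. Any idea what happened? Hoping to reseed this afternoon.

Evaporation is my best bet, probably from a dry water pan. Losing half the medium doubles the salt concentration, and healthy middle wells argue against a knockout phenotype.

Check the pan and door seal, add warm sterile water, and leave a trusted thermometer in a beaker of water on the shelf for a few hours. Verify the CO2 too, since sensors drift. Purple medium suggests it's low.

Go ahead and reseed from the 33 °C cultures. Use the inner 60 wells with 200 µL each, fill the perimeter with PBS, and alternate the lines by column.

Let them attach at 33 °C overnight while a weighed, medium-only plate tests the spare. Shift tomorrow if weight, colour and temperature hold steady. Otherwise, borrow another incubator.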